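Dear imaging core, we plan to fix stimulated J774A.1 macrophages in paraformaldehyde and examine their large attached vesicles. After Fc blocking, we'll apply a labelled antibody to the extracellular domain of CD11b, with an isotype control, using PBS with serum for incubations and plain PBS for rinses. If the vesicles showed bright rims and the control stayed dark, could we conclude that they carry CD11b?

Thanks for the details. Whenever loosely attached material goes through processing, we ask whether any step extracts it, leaving a depleted sample that looks natural. For these vesicles, the chief danger is the detergent used to reach internal proteins. They can detach at 0.01% SDS plus 0.004% Triton X-100, and staining after the recommended 0.0015% plus 0.0006% can still lose about half.

Your epitope, though, faces outward. Surface epitopes need no permeabilization, and none of your solutions contains detergent, so this is just the case that ordinary surface staining suits. Bright rims resolved from the cell surface, with a dark control, would support the conclusion that those vesicles carry CD11b. Please prepare the coverslips as you describe and bring them over.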